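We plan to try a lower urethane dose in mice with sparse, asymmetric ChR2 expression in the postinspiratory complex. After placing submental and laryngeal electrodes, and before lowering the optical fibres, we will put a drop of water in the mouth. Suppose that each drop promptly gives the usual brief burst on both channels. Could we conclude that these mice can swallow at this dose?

Paired bursts are standing in for a coordinated movement here, and that can be unsafe when a stimulus recruits only a fragment of the controlling circuit. With patchy expression like yours, light can activate both muscle groups larynx first, for a time set by the pulse, possibly by engaging the swallow generator incompletely.

That requires the stimulus to enter through the few opsin-bearing cells, however, and your test comes before the fibres are in place. Water acts through the ordinary sensory pathway, which recruits neurons whether or not they carry ChR2.

So yes, you could. Score the responses as water-evoked swallows in the usual way, and record that the reflex is preserved at this dose.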